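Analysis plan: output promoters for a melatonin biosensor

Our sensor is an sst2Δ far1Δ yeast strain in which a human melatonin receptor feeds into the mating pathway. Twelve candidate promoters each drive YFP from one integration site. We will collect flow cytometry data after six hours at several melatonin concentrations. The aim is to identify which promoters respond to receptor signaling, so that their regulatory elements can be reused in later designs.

Divide background-subtracted YFP by linear side scatter before calculating treated/untreated ratios, and run matched PGK1 and TDH3 promoter reporters at every concentration. Mating pathway activation can raise reporter per cell roughly three- to fourfold from any promoter, even without FAR1. This rise shares true induction's dependence on dose and Ste12, so unregulated candidates could look responsive. Its size with this receptor must be measured.

Require normalized control ratios near one, and cross-check by dividing each candidate's raw ratio by the controls'. Advance candidates clearly exceeding one on both measures to mRNA confirmation.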